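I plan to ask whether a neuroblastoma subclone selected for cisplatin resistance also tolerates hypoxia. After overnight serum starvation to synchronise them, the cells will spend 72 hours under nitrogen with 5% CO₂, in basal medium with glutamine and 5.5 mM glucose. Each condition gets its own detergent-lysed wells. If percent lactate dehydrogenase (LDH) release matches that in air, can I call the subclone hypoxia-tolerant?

Unequal growth is the obvious concern, but separate lysis wells take care of it.

What troubles me is that endurance is being tested at rest. When a preparation lowers the need for energy, surviving on less may say more about the preparation than about the subject. Starved cells slow their protein synthesis and can probably pay their remaining ATP costs through glycolysis. An ordinary neuroblastoma culture might pass your test too, and you would credit the subclone with a trait it lacks.

You could claim tolerance only under starvation, because serum removal alone can nearly eliminate this injury. Findings vary between labs, however: the protection is documented in one line, and certain non-neuronal tumour lines fare worse without serum.

Drop the synchronisation, and expose parent and subclone in deoxygenated medium with 10% fetal calf serum, alongside serum-free wells. Read both against normoxic controls at 24, 48 and 72 hours, subtracting matching medium blanks. Call the subclone more tolerant if it holds up in serum when the parent does not.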